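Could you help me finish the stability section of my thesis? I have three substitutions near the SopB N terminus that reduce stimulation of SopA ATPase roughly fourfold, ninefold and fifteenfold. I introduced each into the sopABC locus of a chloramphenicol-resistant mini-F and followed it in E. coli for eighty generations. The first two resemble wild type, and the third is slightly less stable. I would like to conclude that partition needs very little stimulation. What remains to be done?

Before drawing that conclusion, test the alleles with sopAB and sopC on different plasmids. Expression beside the centromere can hide serious defects, and an effect of a few fold there can become several hundredfold when the proteins come from elsewhere. Simply substituting a constitutive promoter is unlikely to reveal it.

1. Build a mini-F reporter that keeps sopC and chloramphenicol resistance but lacks sopA, sopB and any killing system.

2. Clone the whole sopAB operon, once per allele, into a compatible low-copy vector with another marker. Start with a pSC101 replicon, a lac promoter, a host lacking Lac repressor and minimal glycerol medium.

3. Run wild type and empty vector first. Adjust expression until wild type stabilizes the reporter completely. Merely matching native protein levels can leave stabilization poor and shrink the mutant effects.

4. Grow all strains with selection only for the supply vector, scoring the chloramphenicol-resistant fraction F. Over n generations, L = 1 − (Fₙ/F₀)^(1/n). Take early samples, because 5% loss halves F in about fourteen generations.

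5. Report L(mutant)/L(wild type), with the empty-vector rate as the ceiling. Plot loss against wild-type stimulation divided by mutant stimulation.

6. Confirm comparable protein levels and copy numbers, and intact DNA binding, SopA binding and self-association. For an independent check, label the reporter fluorescently. Fewer, brighter foci at unchanged copy number indicate clustering.

7. Present these rates beside your native-locus measurements.

Your existing data show what the natural system tolerates. The new data will rank the alleles under sensitized conditions, but they bypass autoregulation and will not estimate natural loss. Neither establishes a minimum activity in cells.

Leave the mechanism open in your discussion. Local synthesis may help loading onto sopC, but the supply vector can also produce much more protein. The effect is documented for only a few alleles, so let your paired measurements show whether it holds for yours.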